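When ER-positive breast cancer cells are grown in ordinary serum with phenol red and given estradiol once, the growth response can be small or absent. Reading this as saturation by background estrogen is unsafe, because the same cells can respond when their medium is replaced daily. In unchanged medium, re-dosing daily or raising the dose does not help.

Seed about 10,000 cells/mL in 12-well plates in RPMI 1640 with phenol red and 10% FBS. After one day, completely replace the medium and add about 1.1 nM estradiol or vehicle. Replace both medium and treatment daily, and read growth three days after the first treatment. Normalize to vehicle wells on the same schedule, and confirm MTT results with cell counts, since MTT measures metabolism. Replacement increases the estradiol response, by amounts that vary among subclones, and also works at 50,000 cells/mL. Sparse seeding alone helps, but the response can be slight and fade. Expect replacement to slow control growth and weaken inhibition by fulvestrant, which matters if you are measuring antiestrogens.

The cells release something into the medium that raises baseline growth and reduces the extra response to estradiol. Estradiol decay and poor aeration are not the explanation. The factor is unidentified, and it may either inhibit estrogen signaling or already drive the same ER-dependent growth. Removing the old medium works either way. Background estrogen may still contribute: stripped serum without phenol red gives a large response, and daily replacement is not known to match it.

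If your system differs or the response stays flat, count cells after three days of vehicle or estradiol in unchanged and daily replaced medium, with stripped serum in phenol red-free medium as a positive control. Adopt replacement if it helps, use stripped serum if only that works, and check ER status and the estradiol stock if neither does.

The benefit holds over a few days in T47D, its subclones and MCF-7. MCF-7 generally responds more to estradiol than T47D does, and gains from replacement too. Replacement also helps T47D in stripped serum, but not when the cells are sparse in serum-free medium. Other lines, primary cells, 3D or long-term cultures, 96-well plates and partial or less frequent changes are untested, so treat the benefit there as possible but not established.

For short estradiol growth assays in ordinary serum, completely replace the medium and treatment every day by default.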